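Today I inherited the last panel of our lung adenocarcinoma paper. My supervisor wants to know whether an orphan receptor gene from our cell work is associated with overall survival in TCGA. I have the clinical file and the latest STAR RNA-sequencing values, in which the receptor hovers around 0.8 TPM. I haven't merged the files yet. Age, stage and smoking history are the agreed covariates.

That is very few reads, so a lone hazard ratio could partly reflect how they were counted. I can't tell without checking this gene. I'm fixing STAR as primary and fetching Xena's legacy RSEM values too, which are already logged. On shared patients, I'll check correlations and median-split agreement, scale each source to mean zero and SD one, and run the same Cox model twice. The panel will show both estimates, their intervals and the agreement. If they tell different stories, I'll keep STAR and say the finding depends on processing, however attractive RSEM looks.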